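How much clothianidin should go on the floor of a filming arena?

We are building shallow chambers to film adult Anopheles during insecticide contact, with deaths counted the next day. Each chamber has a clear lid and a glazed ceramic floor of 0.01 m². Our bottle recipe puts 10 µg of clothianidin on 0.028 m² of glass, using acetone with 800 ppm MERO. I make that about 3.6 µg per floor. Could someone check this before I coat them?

Your arithmetic is right, but that dose will probably leave even susceptible mosquitoes alive. Scaling by area works roughly for insecticides in plain acetone. Those needing MERO can be about 10–200 times less potent on glaze than in bottles.

Settle the MERO level first, because clothianidin depends on it far more on glaze. Start near 2000 ppm and check tolerance on MERO-only floors. Then expose a susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m². The evidence behind these figures is limited, so choose your dose from your own curve.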